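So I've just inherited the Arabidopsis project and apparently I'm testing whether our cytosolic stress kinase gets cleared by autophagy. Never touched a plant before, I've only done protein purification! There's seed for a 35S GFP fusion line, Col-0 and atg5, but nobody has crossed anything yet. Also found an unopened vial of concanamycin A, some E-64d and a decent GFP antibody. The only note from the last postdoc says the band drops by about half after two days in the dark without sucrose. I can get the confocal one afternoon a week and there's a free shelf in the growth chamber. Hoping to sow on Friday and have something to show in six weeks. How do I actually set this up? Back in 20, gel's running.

I'd use a GFP cleavage blot plus concanamycin A imaging. Six weeks can show vacuolar delivery, but proving autophagy dependence needs the fusion in atg5, which takes about five months by crossing. Sow both parents in soil on Friday and get help crossing them at flowering.

For the assays, surface sterilize all three lines and sow on half-strength MS agar with 1% sucrose. Chill for two days at 4 °C, then grow vertically for seven days at 22 °C with 16 hours of light. Sow weekly for three replicates, and check fluorescence because 35S lines can silence.

Move seedlings into sucrose-free liquid medium in darkness, keeping controls in light with sucrose. Freeze about 20 per sample at 0, 24 and 48 hours, grind into SDS buffer and blot for GFP. Free GFP rising relative to the fusion suggests vacuolar breakdown. Normalize to total protein, since Rubisco falls during starvation.

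For imaging, starve overnight with 1 µM concanamycin A or DMSO and look for puncta inside root vacuoles, using Col-0 for autofluorescence. The drug preserves both autophagic bodies and GFP fluorescence. E-64d at 20 µM is your backup. If neither protects the fusion on blots, try 50 µM MG132 to test the proteasome.

Request GFP-ATG8a seed now as a positive control. If anyone has an antibody against the kinase, compare Col-0 and atg5 straight away.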